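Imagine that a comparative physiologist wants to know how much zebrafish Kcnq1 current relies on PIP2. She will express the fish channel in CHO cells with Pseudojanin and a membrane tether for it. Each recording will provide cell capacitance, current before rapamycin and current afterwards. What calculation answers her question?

Let D be the current density a cell would have with inactive enzyme. Let s be the fraction surviving expression of the active enzyme, and r the fraction of that surviving rapamycin. Setting rundown aside, the two readings are sD and rsD. Therefore:

after/before = rsD/(sD) = r.

The factor s cancels, although the total fraction lost is 1 − rs. Using r alone assumes that s is one. For KCNQ1/KCNE1 in CHO or HEK293 cells with this enzyme and anchor, s is near zero, and KCNQ1 alone is also suppressed in CHO cells. Results differ from lab to lab, and she must determine the fish channel's value herself.

Estimating D requires separate cells with dead enzyme and anchor, at equal DNA dose and expression time. She records both groups without rapamycin at a fixed time after break-in, and divides current by capacitance:

s = mean active density / mean dead density.

Dropping small currents would inflate s, so she selects by fluorescence and keeps them.

If s is about one, she should use r, compared with time-matched dead controls. If it is lower, she should report 1 − s and assign r only to the surviving current.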